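When a signal disappears, how many things could have removed it?

In plant glycoengineering, attaching fucose to certain sugar chains prevents a probe protein from recognizing them. Chains that lack the sugar the probe recognizes go undetected as well. Treating all the missing signal as successful attachment overestimates the desired product.

Prussian Blue nanoparticles absorb less light as they decompose. They also absorb less within seconds of moving from water to neutral buffer, a change that acid reverses. Treating the full decrease as destruction overestimates decay.

Each error awards one process the credit for two.

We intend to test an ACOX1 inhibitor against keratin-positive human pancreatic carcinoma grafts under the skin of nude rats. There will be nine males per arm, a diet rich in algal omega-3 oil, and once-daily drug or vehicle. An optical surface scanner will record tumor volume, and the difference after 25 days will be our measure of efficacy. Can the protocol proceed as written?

Again one reading has several possible origins, and assigning it to just one inflates that share.

| Case | Reading | Credited to | Also reflects |
|---|---|---|---|
| Sugars | Lost binding | Desired chain | Incomplete chains |
| Particles | Lost absorbance | Decay | pH shift |
| Tumors | Remaining volume | Living cancer | Fluid, necrosis, stroma |

Because the inflated quantity here is what survives, efficacy would be underestimated. A matched starting reading rescues the nanoparticle assay, but cannot correct a tumor whose makeup changes during dosing.

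Revise the endpoint first. Xenografts in fish-oil-fed mice can lose cancer cells under ACOX1 inhibition without getting measurably smaller, apparently padded by fluid, necrosis and possibly stroma. Rats on algal oil might do likewise, so check:

- Weigh each tumor before and after bisecting and draining it.
- Measure the non-necrotic, pan-keratin-positive fraction of whole sections at three or more levels.
- Prespecify that fraction times drained weight as the primary outcome, with scanner volume and weight secondary.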